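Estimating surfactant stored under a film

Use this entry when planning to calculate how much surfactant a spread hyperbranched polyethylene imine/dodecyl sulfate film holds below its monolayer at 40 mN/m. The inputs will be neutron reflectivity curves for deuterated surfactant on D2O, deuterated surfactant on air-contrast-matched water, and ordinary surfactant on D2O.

One structure for every curve is the customary start, but it can distort this estimate. In these films, deuterated surfactant on D2O resolves no underlying patches, while the other two jointly fit roughly 40% coverage.

1. Compare shared coverage with each curve freed in turn, allowing zero, to locate any disagreement.
2. If freeing helps clearly, retry sharing with other plausible polymer profiles and proton exchange fractions, since extra parameters hide errors. Separate that curve only if these fail.
3. Because a zero need not mean absence, calculate storage from the curves that constrain the patches, and name them.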